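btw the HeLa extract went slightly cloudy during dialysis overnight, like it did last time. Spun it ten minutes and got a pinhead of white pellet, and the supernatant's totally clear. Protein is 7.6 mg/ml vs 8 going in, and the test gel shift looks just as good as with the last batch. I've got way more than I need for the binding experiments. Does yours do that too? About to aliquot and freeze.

Slight clouding is normal for HeLa extract, because a little protein comes out of solution as the salt drops during dialysis. With a clear supernatant, only a 5% drop in concentration and an unchanged gel shift, you're fine to go ahead.

Snap-freeze single-use aliquots in liquid nitrogen and store them at -80 °C, then thaw on ice as needed.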